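An enzymologist would expect that removing one of three cysteines anchoring an iron-sulfur cluster kills the enzyme. After chemical rebuilding of the cluster, however, over half the activity can remain, probably because excess iron and sulfur fill the weakened site. Removing all three gives a much better blank.

Generous assay conditions can thus conceal a real dependence.

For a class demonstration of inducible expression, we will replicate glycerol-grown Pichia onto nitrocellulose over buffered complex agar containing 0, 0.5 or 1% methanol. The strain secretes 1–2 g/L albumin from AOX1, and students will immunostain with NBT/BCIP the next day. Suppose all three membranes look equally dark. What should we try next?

The demonstration needs its lowest setting to yield nothing, yet partial shutdown can look like full function when the assay favours whatever remains.

| Part | Enzyme | Blot |
|---|---|---|
| Presumed off | One cysteine replaced | Methanol omitted |
| Probable magnifier | Excess iron and sulfur | High output, accumulation, saturating stain |
| False inference | Cysteine is dispensable | Methanol does nothing |
| Better blank | Triple replacement | Empty vector |

A strong secretor can stain fully with no added methanol, though the evidence is slender. Inserting lower doses will not help, because zero is already dark.

Unlike the enzyme test, this demonstration also needs a different test subject. Choose a strain secreting roughly 10- to 200-fold less, and sample closely from 0.01 to 0.3% methanol. Expect speckling near 0.05% and clear staining near 0.2%. Include an empty-vector negative control, and keep methanol-free plates in a separate incubator.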